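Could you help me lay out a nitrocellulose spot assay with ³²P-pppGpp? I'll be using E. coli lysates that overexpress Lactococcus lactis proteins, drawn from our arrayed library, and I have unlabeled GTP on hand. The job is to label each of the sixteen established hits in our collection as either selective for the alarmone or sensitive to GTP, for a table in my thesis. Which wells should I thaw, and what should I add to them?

Thaw only those sixteen, plus an empty-vector control. Screening a whole library with and without GTP matters when you are hunting for new selective binders, since one can fall just short of the cutoff in the plain pass. Your table covers hits already in hand, so there is nothing to overlook. Assay each with about 0.2 nM probe, with and without 100 µM unlabeled GTP, and compare fractions bound. List those that keep their signal as candidate selective binders, pending purified-protein curves, and those that lose it as GTP-sensitive.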